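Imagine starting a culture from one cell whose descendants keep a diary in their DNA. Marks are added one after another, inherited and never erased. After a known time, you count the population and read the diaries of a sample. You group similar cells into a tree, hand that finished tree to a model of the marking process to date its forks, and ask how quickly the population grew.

Notice that the tree was finished before the model saw it. Clustering mistakes are now permanent, and dating around them may make growth look more than twice as fast. So infer relationships and dates together. If you cannot, multiply every branch of your UPGMA clustering tree by elapsed time T over root height, and fit a birth-death-sampling model to that. Let it estimate the sampled fraction, because even the counted value can introduce bias. The evidence here is slim, so always ask whether your net growth rate r makes exp(rT) resemble your count.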